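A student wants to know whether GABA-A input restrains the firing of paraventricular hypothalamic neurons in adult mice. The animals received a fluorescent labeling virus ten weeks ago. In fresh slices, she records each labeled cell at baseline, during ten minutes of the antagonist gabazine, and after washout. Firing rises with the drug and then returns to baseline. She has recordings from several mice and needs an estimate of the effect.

Firing reflects excitation opposed by inhibition, so blocking inhibition reveals how much firing it suppressed. When the block lasts weeks, as after adult γ2 deletion, neurons can die, and late phenotypes may reflect a lesion. That design requires survival checks through the endpoint. Here the preceding ten weeks involved only labeling, while the block lasted ten minutes and reversed, leaving no time for slow degeneration. The usual calculation therefore holds. For each cell, subtract baseline firing from gabazine firing, average within each mouse, and report the mean and confidence interval across mice.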